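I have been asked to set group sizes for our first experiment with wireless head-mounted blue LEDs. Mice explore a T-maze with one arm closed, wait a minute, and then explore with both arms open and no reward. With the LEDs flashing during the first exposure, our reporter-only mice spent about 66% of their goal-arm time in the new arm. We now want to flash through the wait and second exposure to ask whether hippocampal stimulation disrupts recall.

A calculation built on 66% could promise a deficit that has no room to appear. Flashes during the wait and test can bring even opsin-free mice to about 50%, although the same flashes during sampling leave preference intact. Distraction is suspected, but the evidence is thin, and going wireless does not remove the glow. I will assume 50–55% and pilot reporter-only mice on the new timing. Shrinking the margin from 16 points to 5 takes roughly ten times as many animals. If the pilot stays near chance, I will redesign.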